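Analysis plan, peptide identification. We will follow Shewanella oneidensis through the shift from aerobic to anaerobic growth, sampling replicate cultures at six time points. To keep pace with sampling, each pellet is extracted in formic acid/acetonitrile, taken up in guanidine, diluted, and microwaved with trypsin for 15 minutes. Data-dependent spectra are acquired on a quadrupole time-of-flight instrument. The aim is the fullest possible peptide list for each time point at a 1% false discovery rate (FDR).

The provisional search will allow five missed cleavages. Heavily miscleaved peptides can be the majority after this preparation, and the customary limit of two would neither score them nor reveal their absence.

We will first plot neutral masses, M = z × (m/z − 1.0073), for all fragmented precursors, identified or not. A large share above 3,000 Da will be taken as a sign of incomplete digestion. The mass ceiling will be about 6,000 Da, with length and charge limits widened to cover the observed ions.

Early, middle and late samples will then be searched at limits of two, three, four and five, with FDR and all other settings fixed. We will go higher if counts are still rising, and apply the smallest limit near the plateau to the entire time course. Added peptides must contain the extra uncleaved sites and score well above decoys, and some large precursors will have their isotope envelopes inspected.

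We anticipate two to three times the default peptide yield. That expectation rests on limited evidence, so the sweep will decide the setting for this instrument.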